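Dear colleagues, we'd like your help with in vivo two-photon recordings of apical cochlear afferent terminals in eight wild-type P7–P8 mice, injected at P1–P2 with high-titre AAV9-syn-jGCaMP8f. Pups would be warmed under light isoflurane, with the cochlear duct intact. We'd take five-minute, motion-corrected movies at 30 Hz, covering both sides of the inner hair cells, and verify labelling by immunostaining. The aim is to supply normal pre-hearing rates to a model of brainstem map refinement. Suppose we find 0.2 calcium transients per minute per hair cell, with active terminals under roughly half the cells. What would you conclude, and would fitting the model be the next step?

A rate of 0.2 per minute amounts to one transient per hair cell per movie. If that average covers all cells and events occur independently, identical cells would show at least one event about 63% of the time. Activity under roughly half the cells could therefore largely reflect the short recording, and would not establish a silent population. The rate is also low for pre-hearing auditory neurons, whose bursts are generally expected on the order of once or more per minute.

A quiet apex would give this result, but so would a normally active cochlea subdued by the preparation. Warming and an intact duct make cooling and disturbed endolymph unlikely explanations. Covering both sides of the hair cells avoids missing one group of terminals, and 30 Hz is adequate for bursts. Isoflurane remains a real risk, because even light anaesthesia can depress spontaneous activity, and calcium entry and transmitter release are both susceptible. Neonatal injection and strong indicator expression could also impair the afferents, while healthy terminals might produce visible signals only during their largest bursts. Immunostaining would look satisfactory in any of these cases, since it shows that the indicator is present without showing what it detects.

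Frequent transients under nearly every cell would have been less ambiguous, as motion correction limits the main source of false events. Sparse activity is what suppression and missed events both predict, and agreement among eight pups would not help because all share the same treatment. A refinement model could absorb that bias into its learning rate and still appear to fit well.

I would treat 0.2 as the detected rate in this preparation and postpone fitting. First, record spike bursts electrically from low-frequency auditory nerve or cochlear nucleus units in uninjected, unanaesthetised littermates, with suitable local analgesia. If those bursts are similarly rare, fit the model with the imaging rates, treating transients as bursts. If they are substantially more frequent, use the electrical rates and do not describe the imaging values as normal.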